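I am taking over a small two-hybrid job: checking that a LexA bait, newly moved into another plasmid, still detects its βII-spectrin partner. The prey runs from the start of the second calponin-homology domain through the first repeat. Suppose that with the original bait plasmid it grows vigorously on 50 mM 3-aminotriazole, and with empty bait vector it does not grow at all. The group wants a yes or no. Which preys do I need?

I need only the existing one. Cutting inside CH2 matters when a domain-boundary prey might be hiding an interaction, as with paralemmin-1, where the first CH2 helix keeps spectrin's signal weak. This prey already gives a strong, specific signal, and my task is simply detection, so removing the helix would add nothing to the answer. I will keep CH2 whole and test the new bait beside the original and the new empty vector. If the new bait supports growth and its empty vector does not, I will report yes.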